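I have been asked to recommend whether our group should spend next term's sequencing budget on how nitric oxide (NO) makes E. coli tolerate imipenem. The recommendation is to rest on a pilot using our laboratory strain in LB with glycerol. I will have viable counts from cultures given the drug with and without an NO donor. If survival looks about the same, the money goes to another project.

The costly mistake would be cancelling over a negative that holds only in broth. An NO dose that scarcely protects E. coli in rich medium lets most cells survive imipenem in minimal glucose medium. That is established for a single strain, plus one of Salmonella, so I need to see whether ours follows suit before any money moves.

Here is the pilot I need.

1. I will grow the strain separately in LB with 4% glycerol and minimal E salts with 0.4% glucose. This is the change most likely to alter my recommendation.
2. At OD600 0.6, I will dilute each about 50-fold into its own medium. Stationary cells might leave too little killing to prevent.
3. Each medium gets an untreated tube, one with 750 µM spermine NONOate, one with 12.5 µg/ml imipenem, and one with both.
4. Broth also gets 50 µM of the uncoupler CCCP, with and without imipenem, to show that I can detect protection there.
5. I will plate at the start and at 2.5 hours, divide final by starting counts, and compare drug survival with and without donor within each medium.

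No killing by imipenem, or no rescue by CCCP, means I fix the assay before advising anyone. Killing by donor alone means I reduce its dose. If CCCP is the only thing that protects, I will verify NO delivery before recommending that we shelve the project.

The pilot will tell me where protection occurs, though it won't explain why or show that NO exposure is equal in the two media. That is enough to choose sequencing conditions, which I will name in my memo. With good protection in both, I will recommend going ahead in broth. With strong protection only in minimal glucose, I will recommend funding the work in that medium.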